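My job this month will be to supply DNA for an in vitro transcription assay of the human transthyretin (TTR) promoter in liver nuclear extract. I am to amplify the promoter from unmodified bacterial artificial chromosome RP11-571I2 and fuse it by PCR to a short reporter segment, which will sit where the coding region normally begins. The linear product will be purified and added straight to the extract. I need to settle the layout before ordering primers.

This clone rings a bell. When its TTR coding region is replaced in E. coli, a temporary rpsL-kanamycin selection cassette designed to face backward gives stable clones, whereas the forward design fails. But I will insert no such cassette and grow no modified clone, so there is no bacterial intermediate to lose, regardless of why that happens.

I simply need the TTR promoter to transcribe my reporter's sense sequence. I will order one set of overlap primers placing the reporter downstream in the gene's direction, verify the product's size and sequence as usual, and run the assay.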